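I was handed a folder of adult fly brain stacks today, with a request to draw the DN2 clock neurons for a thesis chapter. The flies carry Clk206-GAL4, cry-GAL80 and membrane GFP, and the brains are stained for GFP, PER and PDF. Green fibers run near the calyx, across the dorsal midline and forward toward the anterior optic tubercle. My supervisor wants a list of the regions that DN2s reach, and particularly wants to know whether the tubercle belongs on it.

The detail that catches my eye is cry-GAL80. On paper it removes the CRY-positive cells, but with this driver the s-LNvs and DN1as can stay labeled even while the fifth LN goes dark. The likely reason is that the balance of GAL80 and GAL4 differs among cells. If I draw everything green, I may give DN2s their neighbors' branches.

Above all, then, my annotation sheet must start with every cell type in Clk206-GAL4. I will strike one off only after seeing that it lacks GFP in counterstained brains. The evidence is too thin to give a failure rate, so I will expect all three groups and look.

Next I will identify the green somata in each brain by position and PER. Adding a CRY stain would not settle their identity, since one DN2 can be weakly positive.

Then I will trace the unwanted cells. The s-LNvs contain PDF, rise from the accessory medulla and end near the DN2 somata. The two DN1as sit anteriorly in the dorsal brain and branch in the posterior lateral horn and around the calyx, which could explain my calyx fibers. They also descend beside the s-LNv tract, but that fiber is often invisible, so I cannot require it.

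What remains is provisionally DN2. I expect a midline crossing and a branch looping forward around the superior lateral protocerebrum. Inseparable overlaps will stay gray in the drawing. If any DN1ps or large DN3s are labeled, the loop stays gray too, because they can share it.

Finally, I will request an independent, narrower driver, with 20xUAS-6xGFP if it is a weak split-GAL4. It needs its own inventory, since even Clk9M-GAL4 with Pdf-GAL80 usually shows only one DN2 and sometimes includes DN1as. DN2 fibers can seem to enter the tubercle in mixed labeling yet stop short in cleaner lines, so I will not list it from these stacks.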